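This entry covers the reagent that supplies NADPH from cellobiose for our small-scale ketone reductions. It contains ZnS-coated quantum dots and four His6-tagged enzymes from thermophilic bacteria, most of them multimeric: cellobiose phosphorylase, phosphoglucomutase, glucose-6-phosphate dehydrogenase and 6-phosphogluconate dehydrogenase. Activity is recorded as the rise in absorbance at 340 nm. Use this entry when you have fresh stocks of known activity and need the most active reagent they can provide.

1. Add the enzymes singly to buffered dots in the reaction order listed above, with gentle mixing and a 10-minute pause after each. They attach quickly and stay put, probably setting their neighbors. Combining them beforehand tends to lower flux, and reversing the order lowers it further.
2. Prepare a second lot in which each enzyme is preceded by a quarter of the dots, pausing 10 minutes between additions. This can be faster still, presumably because unused surface takes up more enzyme.
3. Set up premixed and dot-free references at the same enzyme concentrations. Other groups have had mixed success, so confirm the benefit with these proteins.
4. Give every lot an equal final incubation, then add cellobiose, phosphate and cofactors. Equal treatment keeps the comparison fair.
5. Read triplicates without agitation and select the fastest lot. Use low nanomolar enzyme and early readings, where channeling matters most. Shaking diminishes it.
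6. Optimize the dot concentration at fixed enzyme, then model enzyme ratios with constants measured on dots. Particle supply controls cluster size, and binding can change turnover.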